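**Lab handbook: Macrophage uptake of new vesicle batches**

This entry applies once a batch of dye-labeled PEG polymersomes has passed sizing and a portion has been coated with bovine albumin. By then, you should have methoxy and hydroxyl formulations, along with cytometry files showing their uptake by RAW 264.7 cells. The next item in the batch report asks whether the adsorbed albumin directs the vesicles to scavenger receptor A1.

Always judge fucoidan's effect on coated vesicles against its effect on uncoated ones. In serum-free RAW 264.7 cultures, a saturating dose can boost uptake of the vesicles themselves, so testing only coated material can hide inhibition.

1. **Plate all four arms for every formulation.** Cross uncoated and coated vesicles with fucoidan and vehicle, and add matching particle-free wells. This step matters most, because no standard correction can replace the uncoated pair.
2. **Wash the cells and work without serum.** Serum proteins would otherwise coat your reference vesicles.
3. **Run a dose series on both forms.** Include 2.5 mg/mL for 30 minutes before a two-hour uptake. Inhibition may emerge only at saturation.
4. **Calculate a response for each biological replicate.** After subtracting particle-free background, take R = fucoidan median / vehicle median. Pairing limits the influence of daily variation.
5. **Test whether coating changes that response.** Fit log fluorescence with coating, fucoidan and their interaction, accounting for replicate. Report R(coated)/R(uncoated) only as a description, since it presumes the same boost for both.
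6. **Interpret the pairs together.** An uncoated increase with a coated decrease supports protein recognition. Similar increases offer no such evidence. An uncoated increase with no coated change leaves masked blockade possible.
7. **Measure viability and surface SR-A1 at the working dose.** Injury or altered receptor abundance could also shift uptake.
8. **Record circular dichroism and zeta potential.** Even a polar hydroxyl surface can unfold albumin, and protein can promote uptake of anionic vesicles by screening their charge.
9. **Verify with knockdown or a blocking antibody.** Fucoidan alone cannot identify the receptor.

The boost is unexplained and rests on narrow evidence. Measure it afresh whenever you change the cells, polymer or medium.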